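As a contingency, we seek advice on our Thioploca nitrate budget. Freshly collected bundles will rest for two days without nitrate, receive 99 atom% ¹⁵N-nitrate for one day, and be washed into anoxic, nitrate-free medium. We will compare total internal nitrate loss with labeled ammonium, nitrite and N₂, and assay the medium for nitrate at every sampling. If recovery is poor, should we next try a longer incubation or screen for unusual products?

Leakage from these fragile filaments is what most people would blame, but your assays of the medium would already reveal nitrate building up there. Both of your fallback options, however, assume that a pause and a fresh feed will replace the contents of a large internal depot. Where replacement is partial, each labeled molecule is consumed alongside unlabeled ones. Recovery of label then falls short of total consumption by a fixed proportion, however long one waits or however many products one assays.

Thioploca comes from the field with concentrated nitrate in its vacuoles, and two days may remove only part of it. That nitrate would be turned into the very products you already measure, but without the tag. A longer incubation would reproduce the same percentage deficit, and a screen could use up your material in pursuit of compounds that aren't there.

The next thing to examine is the enrichment of the store itself. In diatoms, starvation followed by almost pure tracer can achieve only about 50% labeling. For Thioploca this is a suspicion, so prepare to test it by freezing at least three washed samples from each batch at time zero. Extract them through repeated thawing and refreezing, allow for adhering water, and determine what fraction of the total nitrate is ¹⁵N. Divide every labeled yield by that fraction. If dilution is the whole explanation, the corrected yields should sum to about 100%.

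Should those samples be lost, report the uncorrected yields as lower bounds and show how they change over plausible fractions. Reserve the product screen for a gap that persists after correction.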